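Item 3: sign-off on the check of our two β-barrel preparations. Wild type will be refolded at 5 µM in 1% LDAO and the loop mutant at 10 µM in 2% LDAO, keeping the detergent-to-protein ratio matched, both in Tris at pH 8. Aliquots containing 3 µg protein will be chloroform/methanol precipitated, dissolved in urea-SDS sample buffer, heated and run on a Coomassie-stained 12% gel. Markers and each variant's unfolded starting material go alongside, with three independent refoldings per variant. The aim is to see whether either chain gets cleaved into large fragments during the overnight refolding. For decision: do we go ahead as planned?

The mutant sits in twice the LDAO concentration of the wild type, and excess detergent can distort migration in an SDS gel, so I should work out what actually reaches each lane. The mutant is also twice as concentrated, which means 3 µg comes in about half the volume and brings essentially the same mass of LDAO. Chloroform/methanol precipitation then removes most of that, and both pellets go into the same sample buffer. By loading, there is little left of the difference for the gel to register.

Folding state could differ too. Barrels often stay folded in SDS and run at a misleading apparent mass, so unequal refolding yields could produce an extra band resembling a fragment. Here, though, the samples are solvent precipitated and then heated in urea and SDS, which should leave them running as unfolded chains. Any mobility shift caused by the loop mutation itself is covered, because each variant is compared with its own starting material. That lane also reveals fragments that were present before refolding.

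Could the higher protein and detergent concentrations change how much cleavage happens overnight? They could, for instance by altering the activity of a trace protease. That would matter if we meant to attribute a difference to the mutation. We are only asking whether each preparation is cleaved under its own refolding conditions, and those are exactly the conditions being sampled.

Recovery from precipitation may vary, leaving a refolded lane fainter than its reference. But the evidence for cleavage is the appearance of discrete smaller bands, which a partly lost pellet would not create, and three independent refoldings guard against one poor recovery. A 3 µg load on a Coomassie-stained 12% gel is suitable for seeing a substantial share of the protein converted to large pieces. Trace cleavage or the loss of a few terminal residues might escape notice, but neither is what this check is meant to find.

None of the differences between these samples is likely to mimic or conceal large fragments. Item 3 can be signed off, and we go ahead as planned.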